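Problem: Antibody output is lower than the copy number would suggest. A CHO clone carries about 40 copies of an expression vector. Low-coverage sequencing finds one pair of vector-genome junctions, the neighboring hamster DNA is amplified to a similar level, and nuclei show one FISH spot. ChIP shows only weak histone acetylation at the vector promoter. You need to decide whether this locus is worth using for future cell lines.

Possible cause: Some copies may lie in a second array made only of vector. However long it is, such an array has just two genomic junctions, which shallow sequencing easily misses. Its FISH signal can be faint or merge with the known spot. If it is silent, it makes an active locus look weak. This is known from integrated HPV, so test whether it applies to your clone.

Remedy: Divide the copies among arrangements before judging the locus. Steps 2 and 3 matter most. Use one passage throughout, because copy numbers drift.

1. Calculate total copies as ploidy × vector depth / baseline host depth. Repeat for the amplified flank, subtracting unamplified alleles. Surplus vector suggests another array, but a match cannot rule one out.

2. Run Southern blots with a vector probe. An enzyme with no vector site reveals free circles. An enzyme with one site releases unit-length bands from circles and head-to-tail repeats, whereas alternating vector-host repeats give junction bands predictable from your breakpoints. Calculate f as junction signal divided by total signal.

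3. Perform fiber-FISH on combed, counterstained DNA, with vector and flank probes in different colors. Classify about a hundred vector-positive fibers, including those lacking flank signal.

4. Count vector signals in alternating arrays. Convert continuous tracts to kilobases using your calibration, typically 2 kb/µm, and divide by vector length. Fibers break, so use the highest counts, remembering that these may come from a minority of cells. Fiber proportions are not copy proportions.

5. Check the alternating count against f × total copies and the flanking amplification.

6. Judge the locus by ChIP signal on junction-spanning fragments and flanking DNA, since promoter enrichment averages every array. If the locus makes vector-host fusion transcripts, compare their abundance with total vector RNA.

Fibers alone will not locate a second array. If you skip these checks, record that additional vector-only arrays have not been excluded.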